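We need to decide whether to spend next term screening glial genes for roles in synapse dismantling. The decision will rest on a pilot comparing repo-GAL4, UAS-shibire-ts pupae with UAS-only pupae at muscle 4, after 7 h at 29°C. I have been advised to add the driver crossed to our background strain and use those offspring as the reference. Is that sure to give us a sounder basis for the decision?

Yes. Without that cross, you could commit a term to a phenotype that mostly occurs without blocking glia. In your conditions, repo-GAL4 heterozygotes retain at least half their junctions with no shibire at all, while UAS-only pupae are close to normal. The added cross measures that baseline so that you do not attribute it to shibire. It does not reduce it, and if shibire animals reach complete arrest, the size of any glial contribution will be hidden.

Run all three crosses in the pilot, rearing at 18°C and shifting white pupae together. Score several animals each blind, and report both controls. If both are high, sort out staging and scoring before deciding anything.

If the driver sits near the ceiling, follow the genotypes through head eversion, recording gas bubble formation too. Use stage-matched comparisons if they eliminate the driver's excess. Otherwise, try backcrossing or another glial driver and measure again, since neither fix has been established.

Commit to the screen when shibire clearly exceeds the driver-only baseline and that baseline leaves room to detect hits.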